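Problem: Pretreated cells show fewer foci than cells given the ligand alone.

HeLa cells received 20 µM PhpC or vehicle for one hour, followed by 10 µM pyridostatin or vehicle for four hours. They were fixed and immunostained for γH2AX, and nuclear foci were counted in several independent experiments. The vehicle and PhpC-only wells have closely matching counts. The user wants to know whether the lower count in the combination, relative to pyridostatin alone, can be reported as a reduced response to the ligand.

The readout here is γH2AX, and its baseline is the same with and without PhpC. Both pyridostatin groups therefore start from one level, and comparing them directly is valid.

That comparison becomes misleading when PhpC shifts the starting count. This can happen in pre-extracted, fixed cells stained with azMultiTASQ, where PhpC alone may add foci, especially in the cytoplasm, and conceal a weaker ligand response. These wells show no such shift, so proceed with the ordinary analysis.

1. Keep one detection threshold for all conditions within an experiment, and make sure that individual foci remain distinguishable.
2. Confirm that pyridostatin clearly raises counts over vehicle.
3. For each experiment, divide the mean count for the combination by the mean for pyridostatin alone.
4. Test the logarithms of these ratios against zero, and report the reduction with its confidence interval.

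A consistent decrease means that PhpC reduced ligand-induced damage signaling, which supports a role for G-quadruplex folding. Counts need not return to the vehicle level, because partial suppression is expected.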